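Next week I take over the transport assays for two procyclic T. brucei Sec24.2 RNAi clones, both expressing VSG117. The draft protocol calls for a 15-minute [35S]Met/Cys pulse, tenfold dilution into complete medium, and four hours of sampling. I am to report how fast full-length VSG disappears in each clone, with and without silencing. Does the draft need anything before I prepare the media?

The chase needs changing. With dilution alone, these lines gain labeled VSG for the first half hour or so, most likely through continued incorporation of label. I would miss the early disappearance of full-length protein and report half-times that are too long. Adding cycloheximide at the moment of dilution exposes that loss so I can fit it. I'll try 50 µg/mL final and verify from early samples that the summed cell and medium signal isn't growing. All four chase flasks, including the unsilenced controls, will get the drug.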